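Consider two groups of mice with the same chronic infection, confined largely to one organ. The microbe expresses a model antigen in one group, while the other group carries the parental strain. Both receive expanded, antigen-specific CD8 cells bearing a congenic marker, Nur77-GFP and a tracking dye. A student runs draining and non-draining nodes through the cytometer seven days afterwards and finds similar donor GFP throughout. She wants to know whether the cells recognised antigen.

Question 1. Does similar GFP rule out recognition?

It does not. Under these conditions the reporter can look alike in both groups even though complete dye loss is around five times as common with antigen. The reason is unknown, and the evidence is confined to one system. She should rely on GFP only where it tells the two infections apart.

Question 2. What should she calculate instead?

She should select donors by congenic marker and work out what percentage have faded to the level of unlabelled host CD8 cells. For each kind of node, she then subtracts the parental group's average from the antigen group's average, which accounts for division caused by culture or inflammation. A difference that is reproducibly above zero, with experiment treated as a block, demonstrates antigen-dependent stimulation.

Question 3. Could a non-draining node with almost no microbial DNA replace the parental control?

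It could not, because such nodes can show as much dilution as draining ones. Antigen may outlast the acute infection, and divided cells travel. Finding where recognition happened requires earlier sampling or blocking egress after homing.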